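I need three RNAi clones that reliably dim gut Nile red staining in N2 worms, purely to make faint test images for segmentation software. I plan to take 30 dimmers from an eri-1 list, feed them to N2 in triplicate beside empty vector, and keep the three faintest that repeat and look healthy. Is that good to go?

Best answer: You're shortlisting in a highly responsive system for use in a less responsive one, where a milder or more local disturbance can have the opposite result. A few eri-1 dimmers can actually brighten N2, possibly because knockdown differs in depth or in the tissues reached. One or two of yours may do so.

That misleads people when they infer a gene's role from eri-1, or dismiss an interesting reversal as noise. You only want faint images, and you are selecting on measurements in N2 itself. A clone that brightens is as useless to you as one that does nothing, and explaining it couldn't change your top three. Go ahead as planned, and drop the rest without follow-up.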